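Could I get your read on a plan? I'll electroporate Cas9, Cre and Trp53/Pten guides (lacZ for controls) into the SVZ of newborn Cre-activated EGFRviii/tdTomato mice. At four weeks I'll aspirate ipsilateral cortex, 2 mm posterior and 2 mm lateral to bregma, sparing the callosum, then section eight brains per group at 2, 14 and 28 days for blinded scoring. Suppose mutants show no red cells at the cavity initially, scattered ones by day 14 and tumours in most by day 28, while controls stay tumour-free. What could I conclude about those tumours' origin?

Let's draw the ventricle, the cavity and what the colour records. Cre permanently marks the cells we electroporate at birth and all their descendants, so a red tumour belongs to that lineage. The controls also receive Cre and surgery, so they tell us that EGFRviii plus a wound is insufficient over this period without the Trp53/Pten guides.

Could we simply be cutting so close to the mutated SVZ that a local growth spills into the hole? At these coordinates we are in cortex over the dorsal hippocampus, roughly 2 to 3 mm from the anterior SVZ, though nearer the posterior ventricle. With the callosum intact, we haven't opened the ventricular wall. Direct spread would require a mass extending to the cavity, which we would see as continuous red tissue in serial sections. An empty margin followed by scattered cells fits migration much better, and proximity would change only the distance travelled.

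Next we should ask where those cells were on the day of surgery. Neonatal SVZ progenitors normally supply glia to white matter and cortex, so some red descendants will have left during those four weeks. Eight brains with clear margins at day 2 argue against a substantial population already at the site. They cannot exclude rare cells, or tell us whether later arrivals set out from the SVZ itself or from the callosum. Either way, the ancestry is the same.

So, provided the tumours are red, we can conclude that they descend from the mutated SVZ lineage, most likely through cells that reached the cavity after surgery and expanded there. Mapping red cells between ventricle and cavity in the sections we already plan will help define the route. To claim further that the wound attracts them or causes the tumours, we would need sham-operated mutants, and to claim departure from the SVZ after surgery, we would need a label applied there at that time.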